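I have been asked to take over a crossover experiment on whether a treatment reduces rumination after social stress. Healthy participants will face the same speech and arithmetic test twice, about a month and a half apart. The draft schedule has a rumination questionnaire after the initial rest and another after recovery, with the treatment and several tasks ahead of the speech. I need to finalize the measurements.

I can't assume the second speech will work like the first. Among habitual ruminators, reliable increases over initial rest could go from about four in ten to nearly none, while pulse, stress and negative mood still climb. A third might even finish reliably lower. But would they have dropped before the speech? This schedule couldn't tell me. I'll add a rating immediately before the stressor and compare recovery scores with both baselines, visit by visit, before calling anything failure or reversal. Evidence for that early drop at second visits specifically is thin, so I'll look myself.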